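How can a productive cell be mistaken for a barren one? Mouse marrow cultures are usually harvested for immune sentinels called dendritic cells after a week. That suits one kind of progenitor, but another peaks only after the second week, probably because it passes through several intermediate stages. A timetable made for the direct route misses whatever takes a detour.

Something similar can happen when watching DNA being copied.

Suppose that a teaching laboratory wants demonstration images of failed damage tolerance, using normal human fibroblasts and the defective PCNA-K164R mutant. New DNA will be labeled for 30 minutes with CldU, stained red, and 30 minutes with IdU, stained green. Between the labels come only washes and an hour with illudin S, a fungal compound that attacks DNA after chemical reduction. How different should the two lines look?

An intermediate step lies between the treatment and its consequence, yet the observation follows at once. Such schedules tend to catch only the beginning of a response. The green label is the early harvest, and hindered copying is the late crop. Expect only slightly shortened green tracks in the mutant, and students who decide that the mutation hardly matters.

The effect of illudin S grows for hours after it is washed away, probably because the drug needs time to be activated and damage DNA. The marrow cannot tell us how long to wait, but three hours is a workable interval in these fibroblasts. Give CldU first, treat with 50 ng/ml for an hour, wash, and allow three drug-free hours before IdU. Accept the loss of handsome, joined red and green tracks, and have students compare each color's median length, alongside solvent-treated cells on the same timetable.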